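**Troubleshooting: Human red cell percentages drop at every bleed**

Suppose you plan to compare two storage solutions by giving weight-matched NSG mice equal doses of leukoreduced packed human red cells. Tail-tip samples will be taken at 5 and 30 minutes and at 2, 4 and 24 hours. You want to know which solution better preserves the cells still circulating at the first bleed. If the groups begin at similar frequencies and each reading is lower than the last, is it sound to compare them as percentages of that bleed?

Most people would first divide each mouse's readings by its 5-minute value, and here that is correct. The calculation becomes misleading when frequencies rise after the baseline, as they can for 2–4 hours in NSG mice given unwashed, leukocyte-enriched whole blood. The reason for that rise remains open. Your material is leukoreduced packed cells, which decline without rebound, so falling readings are expected.

1. **Count both preparations before injection.** A workable amount is 7.58 × 10^8 cells in 200 µl per mouse. Keep the doses equal as planned, because normalizing does not remove the later differences caused by unequal doses.
2. **Time the first bleed from each animal's own injection.** Frequencies are already dropping at 5 minutes, so inconsistent timing changes the denominator.
3. **Collect the remaining samples on schedule.** Use the same sampling site, stain and gates for both groups.
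4. **Plot the raw human red cell frequencies.** This lets readers see the similar starting levels and the continuous decline.
5. **Normalize within each mouse.** Multiply each later frequency by 100 and divide by that animal's 5-minute frequency.
6. **Compare the groups.** Treat the mouse as the experimental unit, and account for repeated sampling if you analyze the whole curve.
7. **Describe the result as relative survival.** Some human cells leave the circulation before 5 minutes, so 100% refers to those present at that bleed. Put the raw plot beside the normalized one.

A 2-minute baseline or a mouse red cell tracer would be useful if you needed to examine loss in the opening minutes. Your question concerns the cells that remain at 5 minutes, so neither is required. Proceed with the planned baseline, and favor the solution that gives reliably higher relative survival in this model.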